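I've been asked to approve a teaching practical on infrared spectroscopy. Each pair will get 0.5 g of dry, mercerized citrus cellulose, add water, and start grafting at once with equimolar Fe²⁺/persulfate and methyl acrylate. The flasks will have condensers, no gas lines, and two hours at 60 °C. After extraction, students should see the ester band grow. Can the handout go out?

The missing gas lines don't bother me, since this reaction tolerates air under a condenser.

What bothers me is assuming that immersion equals exposure. When something blocks entry, a susceptible subject looks resistant. Young kingfish mostly withstand a short dip in bacteria that readily infect them through a nick, probably because intact skin bars the way.

My students would be giving their cellulose just such a dip. Drying has probably sealed its pores, so they'd get a few percent grafting, see little change near 1735 cm⁻¹, and write that oxygen killed the radicals.

The handout needs a swelling step, which can bring grafting to over 80%. I'll have the technician start each portion stirring slowly in 100 mL of room-temperature water 24 hours before class. Students will receive that suspension, warm it to 40 °C and add the equimolar initiator, still in air.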